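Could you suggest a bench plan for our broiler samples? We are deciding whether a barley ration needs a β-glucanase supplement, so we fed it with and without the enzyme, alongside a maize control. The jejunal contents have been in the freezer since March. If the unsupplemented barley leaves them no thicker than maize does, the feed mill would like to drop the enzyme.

Normally you would thaw, spin and read, but after freezing, β-glucan may show almost no thickening, making the enzyme look unnecessary. Instead, divide every supernatant in two. Leave half unheated, and give half 10 minutes at 80°C, tightly capped. Mix, cool and read both at matching temperature and shear rate. Include the maize controls, whose viscosity can also climb with heat. Report both sets, but judge the rations by differences between heated portions. The evidence is thin and comes from pigs, so check some fresh broiler contents before dropping the enzyme.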